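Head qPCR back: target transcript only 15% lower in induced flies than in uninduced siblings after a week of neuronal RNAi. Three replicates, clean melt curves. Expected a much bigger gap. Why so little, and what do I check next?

My best bet is dilution. Heads contain glia, fat body and muscle, so if targeted neurons supply only a quarter of the transcript, a 60% knockdown appears as 15%. With three replicates, that difference could also be noise. I would check these possibilities in order:

1. Other cells may mask the knockdown. Dissected brains are a quick improvement, but antibody staining, in situ hybridization or qPCR on sorted neurons is more decisive.

2. The uninduced siblings may already be knocked down. Add driver-only and hairpin-only flies to the next plate. If both exceed your uninduced group, or that group already shows the knockdown's cellular phenotype, you need a tighter off state. If you use Gal80-DD, which only partly represses nSyb-Gal4 at 25°C, rear on 1 mM trimethoprim at 18°C until eclosion.

3. Induction may be weak. Put a UAS-GFP reporter through the same protocol, and adjust the drug or temperature if it is dim.

4. The assay may underreport silencing. Primers within the hairpin region can amplify the transgene, and cleaved fragments can persist. Try another amplicon outside the hairpin, covering only targeted isoforms, with two reference genes and a no-RT control.

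5. The hairpin may be poor. Test it with a ubiquitous driver, using larvae if adults die. If knockdown remains weak, change lines, or add UAS-Dicer-2 for a long hairpin.

Start with about 15 brains per replicate from induced, uninduced and control flies, which tests the first two together. If independent hairpins also fail, try conditional neuronal CRISPR.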